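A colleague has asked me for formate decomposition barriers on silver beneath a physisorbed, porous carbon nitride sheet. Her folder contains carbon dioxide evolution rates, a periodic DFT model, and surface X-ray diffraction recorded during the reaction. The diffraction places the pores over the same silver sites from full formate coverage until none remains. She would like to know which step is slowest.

With a loosely held sheet whose position during reaction was unknown, I would calculate both a sliding and a laterally fixed pathway, since their barriers can differ substantially. Her diffraction already supplies that position across the whole coverage range, so I need only one pathway. I'll keep the sheet at its measured alignment and let its height relax, along with the adsorbates and top silver layers. Then I'll run the usual nudged elastic bands, including passage through the pores, and compare a single kinetic model with her rates.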